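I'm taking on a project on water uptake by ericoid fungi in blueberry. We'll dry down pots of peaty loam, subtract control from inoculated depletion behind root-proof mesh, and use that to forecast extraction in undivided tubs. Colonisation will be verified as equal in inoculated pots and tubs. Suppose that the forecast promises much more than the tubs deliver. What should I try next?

Failed colonisation would be the natural suspect, but we'll have excluded it. That leaves me looking at a partition present only where the benefit appears. When a partition restricts the control, just undoing the restriction registers as a gain.

Drying loam can become partly disconnected from mesh, probably by shrinking, with hyphae apparently maintaining a path. I can only suspect this in our mix, but it would leave control compartments too wet and the forecast too high.

Before trying another fungus, I'll check for that partial air gap. I'll evaporate saturated, fungus-free cores at pot density, with and without mesh at mid-height, weighing them and reading tensiometers 1.25 cm above and below. From these I'll predict compartment moisture for each pot's surrounding moisture. If controls fit the mesh baseline and inoculated compartments fit the no-mesh baseline, restored flow would explain the shortfall. Any new forecast will count only drying beyond the no-mesh value.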